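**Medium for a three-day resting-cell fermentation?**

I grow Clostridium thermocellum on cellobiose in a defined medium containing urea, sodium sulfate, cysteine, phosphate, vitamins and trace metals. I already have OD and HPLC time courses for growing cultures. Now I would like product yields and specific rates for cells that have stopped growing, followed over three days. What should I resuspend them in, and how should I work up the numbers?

The usual choice is medium without urea, but that impairs the fermentation you want to measure. Expect it to stall after about a day with roughly half the cellobiose unused. A possible, unproven reason is that ammonium activates pyruvate-forming enzymes, including pyruvate phosphate dikinase and malic enzyme. **Keep the urea and limit sulfur instead.**

1. Leave out sodium sulfate and cut cysteine, which also supplies sulfur, from 0.1 to 0.01 g/L. Do not drop it entirely or swap in sulfide. With so little reductant, you must deoxygenate thoroughly.
2. Leave phosphate, vitamins and cellobiose (typically 5 g/L) as they are. Change any bulk magnesium or ammonium sulfate to the chloride. Trace metal sulfates are fine.
3. Wash growing cells anaerobically and resuspend them at OD600 0.6 to 0.7.
4. Include a complete-medium control, which should reach OD 2.5 to 3, and a low-sulfur control without sugar, which reveals products from stored glycogen and should give about 0.2 mM acetate or less.
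5. Allow about one doubling, and call the start of the plateau time zero. Much more growth suggests sulfur carryover. If little sugar remains by then, supply more next time.
6. Measure cellobiose, glucose, acetate, ethanol and lactate, which becomes a major product here.

Use only samples from the plateau onward. Because cells can release glucose without fermenting it, calculate in moles:

Fermented cellobiose = cellobiose consumed − ½ × glucose released.

Yield is product divided by fermented cellobiose. Specific rate is fermented cellobiose or product per liter, divided by biomass concentration and elapsed time. Give rates by interval, since they decline, especially at 55 °C, and describe the cells as sulfur-limited.

The recipe has had little independent testing, so confirm that sugar keeps falling and products keep rising past 24 hours while the OD no longer increases.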